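Why might something plentiful give almost no signal? When S-nitrosocysteine oxidizes the enzyme PTEN, a common antibody largely stops seeing it, probably because the patch it binds becomes concealed. The blot then understates how much enzyme is oxidized.

Influenza typing primers developed mainly for bird viruses can likewise draw a blank on pig swabs full of virus, probably because swine lineages match them badly. Both assays are being stretched beyond the form that they were proven on.

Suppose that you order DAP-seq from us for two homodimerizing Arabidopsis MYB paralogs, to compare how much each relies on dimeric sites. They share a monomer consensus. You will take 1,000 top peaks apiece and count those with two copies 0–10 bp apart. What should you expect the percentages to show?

A single template is measuring both proteins' sites, and anything shaped differently will drop out. Like the primers, it may suit one relative better than the other. Expect minimum estimates, possibly unequal enough in their shortfall to reverse your comparison.

At gaps of 0–1 bp, one half-site can cease to resemble the monomer motif, concealing even a protein's leading dimeric site. Which paralog does this, if either, must be tested. We recommend SELEX on each full-length protein, learning complete dimer matrices with neither half prescribed. Scan at p = 0.00001, and include an altered motif only if changing its unusual half's informative bases sharply cuts the hits.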